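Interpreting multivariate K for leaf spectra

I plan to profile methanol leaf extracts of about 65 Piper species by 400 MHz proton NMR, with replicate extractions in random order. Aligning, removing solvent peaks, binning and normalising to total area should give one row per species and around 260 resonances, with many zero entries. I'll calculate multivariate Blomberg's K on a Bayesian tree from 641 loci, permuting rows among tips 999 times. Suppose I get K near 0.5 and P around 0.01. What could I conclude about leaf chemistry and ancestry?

You could conclude that leaf chemical profiles carry significant phylogenetic signal: related Piper species resemble one another more than randomly chosen species do, but less than expected under Brownian evolution along your tree.

The two numbers answer different questions. P around 0.01 means that only about ten of the thousand arrangements of species on the tree gave a K as high as yours. K near 0.5 measures the strength of the pattern against a Brownian expectation of 1. It does not mean that ancestry explains half of the chemical variation.

The many zeros might seem a concern, since species lacking the same resonances look alike. To create false significance, however, they would have to raise the observed K without doing the same for the permuted values. You shuffle whole rows, so every permutation retains the same zeros, the same correlations among resonances and the same total-area constraint. Only the match between species and tips changes. Zeros scattered without regard to ancestry are therefore already built into the null distribution, and randomised extraction order keeps processing drift from lining up with clades. If relatives share zeros because they all lack detectable amounts of certain compounds, that is real phylogenetic signal. The sparsity does not undermine the result.

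A K below 1 can arise in several ways, including convergence, rapid divergence between close relatives, within-species or measurement variation, or strong signal in some chemical features and little in others. K alone does not choose among them. The result describes the overall profile of methanol-soluble compounds abundant enough to see by NMR, with the most variable resonances weighing most.

You could report it as moderate, statistically significant phylogenetic signal in leaf chemistry, with substantial differences remaining among close relatives.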